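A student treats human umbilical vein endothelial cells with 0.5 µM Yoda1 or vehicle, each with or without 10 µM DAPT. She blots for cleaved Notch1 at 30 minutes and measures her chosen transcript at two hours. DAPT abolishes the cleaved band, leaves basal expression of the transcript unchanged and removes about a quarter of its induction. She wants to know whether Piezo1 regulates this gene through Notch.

Measure calcium entry with DAPT present, and repeat the experiment with GI254023X, before crediting Notch.

**1. Why are her present controls insufficient?**

At this dose, DAPT can remove roughly 30% of the Yoda1 calcium response, which could explain her whole effect. Blocked cleavage and steady basal expression do not exclude that. The estimate rests on limited evidence, so she needs her own.

**2. How should she obtain it?**

She should load parallel wells with 2 µM fura-2-AM for one hour, wash for 30 minutes, record a 60-second baseline and add Yoda1, keeping her doses and inhibitor timing. She then integrates the baseline-subtracted 340/380 ratio over a fixed window including the sustained phase, and subtracts matching controls without Yoda1. Fractional loss is 1 − (DAPT area / vehicle area). She cannot subtract this from the transcript loss, because transcription need not follow calcium linearly.

**3. What would establish dependence?**

Induction should also fall with 5 µM GI254023X, an ADAM10 inhibitor, and with NOTCH1 knockdown, while measured calcium entry stays intact. If both suppress cleaved Notch1 but spare induction, she should suspect DAPT's effect on calcium.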